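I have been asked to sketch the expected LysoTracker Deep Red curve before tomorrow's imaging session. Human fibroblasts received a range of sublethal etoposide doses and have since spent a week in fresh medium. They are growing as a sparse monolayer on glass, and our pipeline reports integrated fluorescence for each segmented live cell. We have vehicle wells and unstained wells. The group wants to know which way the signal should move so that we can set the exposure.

Each value will come from dye trapped in one living cell's acidic compartments, which usually expand during senescence. Could tissue loss reverse the trend? It would matter if I were summing Deep Red over drug-treated spheroids, where the total follows viable mass downward. Here I have separate cells measured individually, so having fewer of them will not lower the readout. I will sketch the ordinary rise with dose, perhaps reaching a plateau. I will set the exposure on the brightest treated wells and plot median background-corrected fluorescence per cell relative to vehicle.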